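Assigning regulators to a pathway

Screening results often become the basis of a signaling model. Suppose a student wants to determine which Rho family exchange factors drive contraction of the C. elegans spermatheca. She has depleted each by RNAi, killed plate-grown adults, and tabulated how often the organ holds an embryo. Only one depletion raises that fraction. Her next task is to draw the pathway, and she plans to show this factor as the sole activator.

A claim of a sole activator rests on the negatives, and occupancy cannot establish those. A depleted worm may clear its spermatheca while crawling, perhaps assisted by its body muscles, yet usually fail when stationary. Larger samples of plate-grown animals would share the same blind spot.

Each omitted factor therefore needs live observation, beginning with the hit's closest relatives. Young adults are immobilized with 0.05 µm polystyrene beads on 5% agarose, and the first ovulation is recorded at one frame per second until exit, for up to 30 minutes. Transits are classed as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. Failures and timings are compared with identically mounted controls, which should almost always succeed.

Sample size follows from (1 − p)^n, the probability that n animals show no failures when the true rate is p. Ten animals miss a 30% defect about 3% of the time.

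The diagram should omit only factors normal in both assays, allowing for incomplete depletion, and show unfilmed ones as unresolved. Factors detected only on film are marked defective under immobilization, since evidence for this discrepancy is sparse and mounting itself might cause it.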